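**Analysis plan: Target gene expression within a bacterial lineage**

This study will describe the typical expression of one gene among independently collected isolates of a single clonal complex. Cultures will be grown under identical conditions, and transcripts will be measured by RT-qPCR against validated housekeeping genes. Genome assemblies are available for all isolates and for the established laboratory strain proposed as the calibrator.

A shared core genome does not guarantee shared methylation, because restriction-modification systems are often mobile. Strains lacking them transform readily and can become standard references despite atypical expression. For example, group B Streptococcus BM110 lacks SagCOH1II, carried by around 90% of CC17 isolates, and therefore underrepresents their nanR expression.

We will accordingly classify every strain by its intact systems before analyzing expression. Activity will be confirmed by resistance to an enzyme blocked by the corresponding methylation, and the target's upstream region will be searched for recognition motifs. Where prevalence p is known, we will expect n × p carriers among n isolates.

Dilution series from one carrier and one noncarrier will set cDNA inputs, and both will accompany every run. Normalized expression will be reported by carriage, with the isolate as the unit of replication. No direction will be assumed, and there may be no effect.

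If noncarriers differ from a noncarrying calibrator, we will investigate other causes. If all strains share the same active systems, stratification will be unnecessary.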